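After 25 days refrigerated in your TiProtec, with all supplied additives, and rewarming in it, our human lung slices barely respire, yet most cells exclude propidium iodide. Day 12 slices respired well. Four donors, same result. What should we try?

Try leaving out the iron chelators, deferoxamine and LK 614. They suit lung slices for about two weeks, but by three to four weeks they can cut metabolic activity severalfold, possibly by depleting iron that cells need. Propidium iodide only reports membrane integrity, so cells can exclude it while barely respiring. Four matching donors suggest a limit of the procedure.

1. Store each new donor's slices with and without both chelators for 25 days, rewarm identically and compare respiration with day 0. Even without them, expect only about half of fresh activity.
2. For slices already stored, try removing the chelators before rewarming, although this rescue is unproven. Transfer the slices to cold culture medium, warm to 37 °C over about 30 minutes and replace the medium. Compare with your current method, measuring both in the same assay medium.
3. Allow recovery. Measure at about 2 and 24 hours, with ATP and repeat staining. Returning respiration means temporary suppression, whereas rising propidium iodide uptake means delayed death.
4. If respiration stays low, check for mitochondrial injury from prolonged cold by titrating in FCCP. A strong response suggests low ATP turnover with a working respiratory chain. Otherwise, test permeabilized slices with ADP and pyruvate/malate, then succinate. Rescue by pyruvate/malate favors substrate depletion, so try 1 to 2 mM pyruvate during recovery. Little response to either suggests respiratory chain damage.

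If these changes fail, use slices by day 12 for now and test days 15, 18 and 21 to find your limit. For longer holding, cryopreserve freshly cut slices and validate their respiration after thawing.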